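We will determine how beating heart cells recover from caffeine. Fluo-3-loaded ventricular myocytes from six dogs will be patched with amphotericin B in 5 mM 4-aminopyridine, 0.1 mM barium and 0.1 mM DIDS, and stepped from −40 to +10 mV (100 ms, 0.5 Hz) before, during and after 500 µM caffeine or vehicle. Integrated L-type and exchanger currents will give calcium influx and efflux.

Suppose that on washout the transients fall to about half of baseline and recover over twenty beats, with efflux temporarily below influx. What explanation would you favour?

At 500 µM, caffeine sensitises ryanodine receptors, increasing the fraction of stored calcium released per beat. The initially larger transients drive extra extrusion through the exchanger, so the sarcoplasmic reticulum loses calcium until efflux again matches influx. Washout then restores normal receptor sensitivity while the store is still depleted. Because release depends steeply on content, a halved transient requires considerably less than a halved store.

One alternative is a direct effect of caffeine on fluo-3 fluorescence. That should be small at this concentration and disappear as caffeine leaves the cell. It also could not account for the flux imbalance, which is measured electrically. Withdrawal of phosphodiesterase inhibition is similarly unconvincing, since it should return transients towards baseline without a large undershoot, and any change in the trigger would appear in the L-type current.

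The flux accounting deserves a check, because the plasma membrane calcium pump removes some calcium that the exchanger integral misses. This could make efflux appear persistently lower than influx, but would not readily produce a deficit that appears on washout and closes as the transients recover. Balancing the fluxes at the baseline steady state, with two charges per calcium ion entering and one per ion exchanged, allows for it.

The favoured explanation is therefore refilling of a store depleted during caffeine exposure. Small transients drive less extrusion and cause less calcium-dependent inactivation of the L-type current, so the cell gains calcium on each beat. Over twenty beats, or about 40 seconds, store content and release rise until efflux again equals influx. The summed gain should approximately match the net loss recorded when caffeine was applied.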